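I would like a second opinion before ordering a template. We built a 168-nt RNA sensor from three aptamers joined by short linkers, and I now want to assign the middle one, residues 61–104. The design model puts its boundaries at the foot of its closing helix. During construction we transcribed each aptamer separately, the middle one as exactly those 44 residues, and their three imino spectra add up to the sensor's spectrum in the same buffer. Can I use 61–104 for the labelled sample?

Imino signals come mainly from guanine and uracil protons that base pairing protects from exchange with water. Their positions depend on local structure, so separate modules give spectra that sum to the whole when each keeps its pairing after joining.

Cutting at modelled boundaries becomes risky when the isolated piece has never been observed. A wrong model can leave half a helix free to find new partners, or omit a terminal nucleotide needed for a distant contact. That situation calls for a series of truncations, continued beyond failures and refined residue by residue.

You have already measured this exact piece, however, and the summed spectra show neither extra nor missing signals. A boundary search would add nothing you need, so go ahead with 61–104.

Use the same transcription design, so that no additional nucleotides appear at either end. Keep the buffer, temperature and annealing procedure, and check the labelled batch against your earlier 1D spectrum. Then collect an imino NOESY and a proton–nitrogen correlation spectrum, and assign along the helices as usual.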